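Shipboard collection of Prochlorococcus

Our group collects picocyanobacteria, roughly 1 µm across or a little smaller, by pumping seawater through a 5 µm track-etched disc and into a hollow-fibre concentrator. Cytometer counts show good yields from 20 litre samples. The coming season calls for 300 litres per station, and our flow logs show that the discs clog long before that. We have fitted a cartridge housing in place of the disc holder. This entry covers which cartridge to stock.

1. **Order a few 35 µm pleated polypropylene cartridges as the first candidate.** A rating of 5 to 20 µm looks ample, but ratings describe what is stopped and make no promise about what passes. Our discs have discrete holes, whereas fibrous media trap small cells within their thickness. Even at 20 µm, pleated or not, you can lose a third to a half of the cells. At 35 µm, recovery can match the disc's.

2. **Dilute a culture in seawater medium, then record its volume and count it by flow cytometry.** This establishes how many cells go in.

3. **Pump it through the whole rig at working flow.** Run replicates of every candidate and of the usual disc, so that differences between filters can be told from scatter.

4. **Count each concentrate and measure its volume.** Recovery = (recovered concentration × recovered volume) / (input concentration × input volume). Volumes matter because a dense concentrate can hide a large loss.

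5. **Divide cartridge recovery by disc recovery.** This allows for losses in the concentrator. Accept a ratio near one, and go coarser if it is clearly lower. This number decides the purchase, since support for 35 µm is limited to one strain and a few products.

6. **Repeat with 300 litres of natural seawater before ordering in bulk.** Accumulated material may change what the cartridge retains.

7. **Obtain purity by flow sorting.** A coarse cartridge admits more unwanted plankton and cannot give a sharp size fraction alone.

8. **For RNA, use a 0.2 µm hollow-fibre unit behind a bubble trap, and flash-freeze within about 20 minutes of starting.** Sort quickly into tubes chilled with dry ice, which adds little further change. Compare against an unprocessed control, because processing can lower photosynthesis and nitrogen transcripts and raise chaperone transcripts.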